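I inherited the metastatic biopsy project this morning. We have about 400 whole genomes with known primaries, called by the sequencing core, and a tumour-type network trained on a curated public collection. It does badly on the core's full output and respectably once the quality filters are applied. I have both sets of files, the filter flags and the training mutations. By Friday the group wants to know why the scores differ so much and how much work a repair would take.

My instinct is to blame a mess of unrelated errors, in which case deleting one kind would achieve almost nothing. But that assumes the damage is evenly spread. A false substitution that recurs in one context could pull every biopsy the same way. It would displace real mutations when the network samples its input, and its positions would distort regional density too. Removing just that could win back around four-fifths of the loss with all the other junk still present. I should check this before estimating any work.

First I need baselines. I'll set some biopsies aside, freeze the weights and score the rest with and without filtering, averaging several runs because of the sampling.

Next I'll build 96-class trinucleotide spectra for failed calls, passing calls and training mutations, then rank classes by their excess in the failures. I must match by primary, or real ultraviolet damage in the melanomas could mislead me. An excess shared by breast, bowel and kidney would be suspicious. For the top classes I'll look further along the flanks, since three bases cannot reveal a long run of guanines.

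Then comes the decisive test. I'll drop one suspect at a time, picked out by flag or repeat context so that true mutations survive, and rescore. Its share is the accuracy gained divided by the whole gap between my baselines. The winner must work in the biopsies I set aside, and beat dropping the same number of failed calls from other classes. Without a winner, I'll stack the removals.

I won't promise four-fifths on Friday, as that figure has little evidence behind it and our share needs measuring. Nor will I propose a new architecture, since quite different models suffer too. Production keeps every filter. Any weakness left after that is a separate question about callers or metastatic biology.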